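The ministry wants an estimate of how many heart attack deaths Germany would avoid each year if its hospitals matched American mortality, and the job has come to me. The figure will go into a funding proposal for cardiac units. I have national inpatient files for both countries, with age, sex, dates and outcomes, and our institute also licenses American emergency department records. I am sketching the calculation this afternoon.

The obvious calculation multiplies German cases by the difference in inpatient mortality, but that would count a billing difference as lives to be saved. Germany normally treats deaths just after arrival as inpatient stays, while American hospitals may bill them as outpatient visits. My benchmark could lack about a tenth of its deaths, and that shortfall would pass straight into the estimate.

After confirming the recording rules, I will count American emergency deaths without admission that have infarction as the first diagnosis, E. Within each age and sex group, the benchmark becomes (D + E)/(N + E), where D and N are American inpatient deaths and cases. I will multiply these rates by the German case counts, sum them, and subtract the total from observed German deaths.

To check, I will remove all same-day stays from both inpatient files and see whether the mortality ratio shifts similarly. That version understates absolute mortality, so it will not supply my headline count.

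The ministry will get corrected and uncorrected figures. I will not call the remainder avoidable, because severity, coding, stay length and prehospital deaths may also differ.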